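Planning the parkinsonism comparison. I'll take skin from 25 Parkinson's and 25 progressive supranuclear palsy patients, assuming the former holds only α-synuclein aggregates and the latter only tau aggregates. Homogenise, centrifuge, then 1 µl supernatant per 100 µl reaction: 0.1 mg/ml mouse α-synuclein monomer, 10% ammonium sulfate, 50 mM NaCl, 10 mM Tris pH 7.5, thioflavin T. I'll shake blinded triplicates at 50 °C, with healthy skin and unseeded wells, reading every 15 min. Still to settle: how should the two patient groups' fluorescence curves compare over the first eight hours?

Most Parkinson's samples should give an earlier, sigmoidal rise in fluorescence, while the progressive supranuclear palsy (PSP) samples should stay near baseline with the healthy skin and unseeded wells. Exact lag times will depend on seed load and monomer batch, and a few Parkinson's biopsies may be late or negative because deposits in skin nerves are patchy.

The difference comes from templating. Existing α-synuclein fibril ends recruit monomer directly, bypassing slow nucleation, and shaking breaks the growing fibrils to make more ends. Mouse monomer can extend human seeds, and the heat and ammonium sulfate speed the reaction.

Could tau aggregates in the PSP skin also seed under such favourable conditions? To blur the comparison, they would have to act nearly as quickly as the Parkinson's seeds. Tau fibrils have a different core sequence and fold, so they offer α-synuclein no matching end to extend, and any cross-seeding should be far less efficient. Skin also holds only traces of aggregate, which I am diluting another hundredfold from the supernatant. That leaves too little tau to be likely to drive nucleation within eight hours, or to give appreciable thioflavin T fluorescence itself.

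I'll keep the design, set the positive threshold from the control wells before unblinding, and call a patient positive when at least two of three wells cross it. I expect many more positives and shorter times to threshold in the Parkinson's group.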